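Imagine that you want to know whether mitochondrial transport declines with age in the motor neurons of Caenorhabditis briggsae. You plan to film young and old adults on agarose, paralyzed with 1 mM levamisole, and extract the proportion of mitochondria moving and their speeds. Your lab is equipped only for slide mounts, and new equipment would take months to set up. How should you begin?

Begin by asking what the paralytic contributes. In the posterior touch neurons of fourth-stage C. elegans, 3 mM levamisole about doubles the moving fraction over drug-free membrane restraint. You have a different species, cell, age and dose, so for you that is an effect to look for.

Some protection is nearly free. Give both ages the same dose for the same time, and never merge treated with untreated movies.

Before buying anything, borrow a membrane device. Image about fifteen age-matched worms with the drug and fifteen without in that same mount, then another drug-free group held as gently as imaging allows. Keep the axonal region and movement threshold fixed, and make sure that jitter isn't scored as transport. Working blind, calculate moving over total and the speed in each direction for every animal.

Now let the outcome choose for you. If the drug shifts fraction or speed, run the ageing study without it. If firmness of restraint shifts them too, use minimal pressure and call neither value natural. If your measures hold steady with and without levamisole, keep your slides and go ahead.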